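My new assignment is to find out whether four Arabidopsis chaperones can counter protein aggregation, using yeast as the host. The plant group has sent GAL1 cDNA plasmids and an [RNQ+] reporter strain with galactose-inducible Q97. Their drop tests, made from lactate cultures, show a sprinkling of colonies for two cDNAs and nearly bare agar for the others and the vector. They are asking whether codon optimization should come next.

Sprinkled spots can arise when a chaperone and Q97 appear simultaneously and aggregation wins the race in most cells. The few survivors have probably shed Rnq1 seeds over time. Even Hsp104 can look like this, so I'll tally colonies against vector across transformants before ordering anything.

What these cDNAs need first is overnight induction in liquid. Starting with new transformants of one stock in selective lactate at 30°C, I'll split each culture between lactate and selective 2% galactose. Next morning, density-matched tenfold series go onto selective galactose and glucose. I'm looking for repeatable, solid spots from the induced cultures where induced vector stays poor. Overnight deaths may thin their glucose spots too.

I don't know that plant proteins will behave this way. Hsp104 and vector will go first, to find a duration that separates them cleanly.

Any winner must work after retransformation and still make Q97, or I may just have selected escapers. I'll also fractionate Rnq1, since rescue by seed loss wouldn't show protection in cells that keep the prion.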